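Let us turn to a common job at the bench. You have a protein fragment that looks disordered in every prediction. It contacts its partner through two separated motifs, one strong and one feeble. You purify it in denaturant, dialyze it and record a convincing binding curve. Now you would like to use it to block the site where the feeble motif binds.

Your curve arises whenever the fragment attaches, and the strong motif can manage that alone. Engaging both motifs may take local structure that never returns after dialysis. Most of the damage can therefore hide behind good binding.

So purify such fragments cold, without denaturants, and ask about the site directly. Titrate your fragment against a probe specific for that site, and look for a competition constant approaching the overall dissociation constant. We have little evidence on how common the damage is, so if you must denature, compare against native material in that assay.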